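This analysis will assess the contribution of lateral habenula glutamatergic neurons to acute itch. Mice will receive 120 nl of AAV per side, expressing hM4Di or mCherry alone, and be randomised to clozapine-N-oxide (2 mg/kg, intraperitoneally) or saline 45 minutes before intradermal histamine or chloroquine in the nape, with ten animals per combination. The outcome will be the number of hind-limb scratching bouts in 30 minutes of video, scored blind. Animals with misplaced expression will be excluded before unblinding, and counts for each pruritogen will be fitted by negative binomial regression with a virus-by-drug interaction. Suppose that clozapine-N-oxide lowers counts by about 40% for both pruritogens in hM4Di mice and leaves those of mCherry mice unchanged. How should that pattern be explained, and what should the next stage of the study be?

From the mouse's side, the intraperitoneal injection is a brief stress that largely subsides during the wait. Clozapine-N-oxide engages hM4Di within roughly 15 to 30 minutes and typically acts for a couple of hours, so the neurons should remain inhibited throughout scoring at 45 to 75 minutes. Handling is shared across groups, and the unchanged mCherry counts argue against sedation from the drug or its conversion to clozapine.

Could the mouse itch just as much but be less able to scratch? Losing 40% of bouts would require appreciable weakness or lethargy. Lateral habenula output signals aversion and restrains dopamine neurons, so inhibiting it tends to preserve or increase movement. With misplaced expression excluded, a deficit that large is unlikely.

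Assuming the interaction term supports the pattern, the best explanation is that these neurons promote both histaminergic and non-histaminergic acute itch-evoked scratching. Counts alone cannot separate the sensation from its unpleasantness or the urge to respond.

Next, I would confirm inhibition by recording or c-Fos, then use projection-specific silencing to identify the pathway, starting with the output to the rostromedial tegmental nucleus. Include conditioned place aversion to test the affective component, with open-field and rotarod measurements as inexpensive confirmation of normal movement.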